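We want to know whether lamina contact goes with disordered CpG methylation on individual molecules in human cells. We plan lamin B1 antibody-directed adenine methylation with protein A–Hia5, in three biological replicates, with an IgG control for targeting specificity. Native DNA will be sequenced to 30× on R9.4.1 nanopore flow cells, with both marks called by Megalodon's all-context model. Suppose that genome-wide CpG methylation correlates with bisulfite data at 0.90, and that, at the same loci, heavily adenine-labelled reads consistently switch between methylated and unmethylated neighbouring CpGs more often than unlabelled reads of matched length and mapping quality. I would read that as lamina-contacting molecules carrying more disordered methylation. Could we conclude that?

The inference requires that the extra switching belong to the molecules rather than to the way they are measured.

Comparing reads at the same loci removes differences in sequence, CpG spacing and regional methylation, including the partial methylation typical of lamina-associated domains. Matching length and mapping quality addresses gross differences in read quality. Replicates establish reproducibility, and IgG tests whether labelling depends on the antibody. None of these tests whether the label changes the CpG calls.

An R9.4.1 pore produces a current determined by roughly five or six bases at once, and the caller uses a wider stretch of signal. A methyladenine near a CpG therefore alters the evidence used to call that cytosine. Hia5 methylates adenines with little sequence preference, so heavily labelled reads will contain many such sites. An all-context model can report both marks, but that does not establish that it separates them accurately when they are adjacent.

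A modest error would suffice. If each CpG is independently miscalled with probability e, a uniformly methylated stretch appears to switch between neighbours with probability 2e(1 − e). As an illustration, raising the error from 5% to 10% raises apparent switching from 9.5% to 18%, with no biological change. Because the added errors would follow the label, they would recur in every replicate and produce exactly the proposed result.

The bisulfite correlation of 0.90 does not exclude this. It compares averages across reads, is driven largely by the contrast between methylated and unmethylated regions, and can remain high when a minority of reads is noisy. IgG reads carry too little label to reveal the problem, and mapping quality says little about modification accuracy.

Distinguishing the explanations requires adenine labelling that is unrelated to lamina contact. Purified DNA from the same cells can be split, with one portion left untreated and others treated with free Hia5 to span the experimental label densities. Their true CpG patterns are statistically identical, so any added switching under the same pipeline measures the artefact.

The conclusion therefore does not follow as the experiment stands. The purified-DNA control should be added, and lamina contact linked to disorder only if switching clearly exceeds that control's increase at matched loci and local methyladenine density.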